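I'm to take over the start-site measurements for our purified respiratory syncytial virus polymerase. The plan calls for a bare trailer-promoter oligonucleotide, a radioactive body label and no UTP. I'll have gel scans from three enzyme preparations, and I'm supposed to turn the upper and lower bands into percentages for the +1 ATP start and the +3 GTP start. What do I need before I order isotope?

These bands form when chains stall for want of UTP, so their sizes depend on stopping as well as starting. With this enzyme, some +3 chains reach the +1 length, most likely by overrunning the stop, possibly by slipping. I would overcount +1.

I therefore need γ-32P GTP to tag +3 ends, no phosphatase, and a body-labeled twin reaction under the same conditions. The twin's band ratio will tell me what exposure is sufficient. If the upper band is then free of γ label, I'll score it as +1. Failing that, I'll give its percentage only as a ceiling.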